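A marker that survives separation from its source can indicate that source in places where it is absent. In grafted citrus, stems can contain DNA of the greening bacterium without transmitting disease. The DNA probably comes from bacteria delivered by the infected rootstock, and it exaggerates the shoot's susceptibility.

In PET imaging, cells loaded with radioactive metal shed it as they die. The metal accumulates in bone, where the scan appears to show cells that never arrived. Both signals reflect transport and retention as well as the thing being sought.

Worked case

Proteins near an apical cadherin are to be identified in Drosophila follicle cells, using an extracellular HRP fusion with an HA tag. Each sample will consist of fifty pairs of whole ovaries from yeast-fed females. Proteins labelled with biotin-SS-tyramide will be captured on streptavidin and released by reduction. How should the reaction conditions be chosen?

Here too, something travels between source and readout. HRP supplies radicals as the rootstock supplies bacteria, and the basement membrane around each egg chamber retains label as bone does. Radicals probably reach it after saturating closer targets. Matrix proteins would consequently be overrepresented among the cadherin's apparent neighbours.

Conditions must be chosen by imaging, because the conventional 500 µM for one minute can label distant matrix most strongly while negative controls remain clean. Hold loading at 30 minutes and the reaction at one minute in 1 mM peroxide, and test 500, 80, 60, 40 and 20 µM substrate. Co-stain HA and biotin, and divide apical by matrix biotin intensity after subtracting background from each. Select a high ratio with coincident peaks and reproducible signal. Whole ovaries need roughly 40–80 µM, against about 10 µM for dissected chambers, so repeat the series whenever the preparation or compartment changes.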